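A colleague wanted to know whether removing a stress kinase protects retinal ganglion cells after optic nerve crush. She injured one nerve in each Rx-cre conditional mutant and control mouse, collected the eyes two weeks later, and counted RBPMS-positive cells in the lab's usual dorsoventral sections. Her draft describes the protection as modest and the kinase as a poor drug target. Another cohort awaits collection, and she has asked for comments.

Find out where the kinase was actually deleted before judging how much its loss protects. Rx-cre may recombine throughout nasal retina while leaving intact patches elsewhere. A dorsoventral section bypasses the nasal side, and ganglion cells that kept the gene should remain vulnerable. If protection is cell-autonomous and only half the sampled cells recombined, expect to see about half the real benefit.

The nasal preference rests on qualitative evidence from a single colony. Check it by staining oriented wholemounts of uninjured mutant retina for the kinase, and let that staining define the counting regions.

For the next cohort, mark each eye before removal and note whether it is left or right. Use wholemounts or nasotemporal sections near the optic nerve head. Compare fully deleted nasal fields with control fields at the same location, and list other regions separately.

Co-stain surviving ganglion cells for the kinase too, provided it is detectable in injured controls. Protection should enrich for negative cells in mosaic areas. The verdict on the drug target should wait for these counts.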